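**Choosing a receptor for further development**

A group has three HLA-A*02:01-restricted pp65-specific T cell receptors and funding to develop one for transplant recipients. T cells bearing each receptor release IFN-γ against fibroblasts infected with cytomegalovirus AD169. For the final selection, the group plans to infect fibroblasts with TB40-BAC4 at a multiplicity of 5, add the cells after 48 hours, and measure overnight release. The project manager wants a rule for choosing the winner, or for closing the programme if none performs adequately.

A ranking is meaningful only if the targets display the epitope. Under the proposed conditions, even useful receptors may all score at background. TB40-BAC4 lacks US2, US3 and US6, but its US11 appears able to suppress this presentation, including in IFN-γ-pretreated cells. Success against AD169 offers little assurance, because that strain's unusually large pp65 supply is probably presented before evasion sets in. The group could thus close the programme over a property of its assay.

Build the decision in this order.

1. Choose fibroblasts carrying HLA-A\*02:01 and HLA-C\*07:02. HLA-C\*07:01 is not a substitute.
2. Prepare uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets from that line.
3. Include an HLA-C\*07:02-restricted IE-1 clone, since this allotype largely escapes US11. Strengthen the control by treating targets with 300 U/mL IFN-γ for 72 hours before infection, and wash before adding T cells.
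4. Assay the candidates' TB40-BAC4 supernatants undiluted. Keep dilution series for positive controls.
5. Express each response as (infected − uninfected) / (peptide-loaded − uninfected).
6. If all candidates lie near zero while peptide and the IE-1 clone work, infer poor presentation and do not rank the residual noise. If the IE-1 clone also responds only to peptide, stain for IE-1 to check infection.
7. Pilot other designs with one virus stock, altering timing, dose and effectors separately. Include T cells added at infection, multiplicities of 0.1–1 and sampling at 24–48 hours. Engineered cells can respond clearly in such continuous co-culture, where higher avidity tends to help.
8. Rank the receptors under conditions that reproducibly separate infected from uninfected targets. Consider closure only after these alternatives have been examined.

The late loss of recognition rests on limited evidence, its mechanism is inferred, and results vary across laboratories. The pilot is how the group finds out whether it applies to their cells.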